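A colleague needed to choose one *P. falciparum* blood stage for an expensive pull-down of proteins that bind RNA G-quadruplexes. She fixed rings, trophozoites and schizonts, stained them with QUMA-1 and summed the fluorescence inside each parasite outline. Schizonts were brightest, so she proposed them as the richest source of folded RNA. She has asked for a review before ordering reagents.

Ranking stages by total brightness assumes that QUMA-1 keeps the RNA selectivity it has in human cells, yet much of its parasite signal appears to be nuclear DNA. Schizonts could win simply by containing more genomes. The evidence is only qualitative, so she should check before ordering.

For each stage, she should incubate permeabilised slides with buffer, DNase (about 0.12 U/µl), or RNases A and T1 for an hour at 37°C, then stain, verifying DNA removal with DAPI. Only the RNase-sensitive, DNase-resistant component should inform her choice. The present ranking cannot justify it.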